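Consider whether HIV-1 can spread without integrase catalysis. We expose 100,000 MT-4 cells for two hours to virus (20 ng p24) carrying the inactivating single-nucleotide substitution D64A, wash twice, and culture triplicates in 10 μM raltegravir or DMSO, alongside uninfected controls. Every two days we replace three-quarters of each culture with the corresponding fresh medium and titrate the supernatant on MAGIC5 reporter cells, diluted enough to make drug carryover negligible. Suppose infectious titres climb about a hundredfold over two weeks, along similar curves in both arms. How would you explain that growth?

The infectious units begin as inoculum, some of which survives two washes. However, each medium change removes three-quarters of what remains, giving roughly 16,000-fold dilution over two weeks before any decay. Carryover cannot produce a hundredfold rise, so new virus is being made.

Inside the cell, viral RNA is reverse transcribed, and an error could restore D64. A single-base revertant is plausible, but to explain the curves it would have to spread equally well with and without 10 μM raltegravir, which is far above the concentration that inhibits wild-type integrase. Revertants or wild-type contaminants would make the DMSO arm pull ahead. Acquiring strong resistance as well, on the same schedule across triplicates, is very unlikely.

The viral DNA can then be degraded, remain linear, circularise or occasionally enter chromosomes through host repair. Unintegrated DNA is poorly expressed in most cells and is diluted by division. MT-4 cells, however, express HTLV-1 Tax, which activates NF-κB and supports transcription from these templates, allowing fresh infections to replace those lost.

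Finally, progeny reach MAGIC5 cells, where Tat from unintegrated DNA can activate the reporter. Inefficient expression there will undercount mutant particles, but a roughly constant undercount cannot create a rise.

The growth is best explained as real spread without integrase catalysis, probably sustained mainly by unintegrated DNA in this unusually permissive line. Sequencing endpoint virus should show that D64A is retained. The result does not exclude some host-mediated integration or establish that primary cells would behave similarly.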